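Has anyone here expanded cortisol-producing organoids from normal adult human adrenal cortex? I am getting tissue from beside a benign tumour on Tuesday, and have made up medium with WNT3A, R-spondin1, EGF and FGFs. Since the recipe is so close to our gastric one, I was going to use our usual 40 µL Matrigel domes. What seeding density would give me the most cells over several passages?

Use about 30,000 cells per well of a low-adhesion 24-well plate, suspended directly in medium, and skip the domes. Despite the similar recipe, these cells grow adherently in Matrigel, and you stand to lose most when you passage. Their organoids arise by self-assembly, which embedding probably restricts. Change the medium every three days, saving the floating clusters, and harvest by passage three, after which growth slows markedly. This advice rests on limited evidence, so if you want a matrix, embed only a spare portion and compare how many cells survive passaging.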